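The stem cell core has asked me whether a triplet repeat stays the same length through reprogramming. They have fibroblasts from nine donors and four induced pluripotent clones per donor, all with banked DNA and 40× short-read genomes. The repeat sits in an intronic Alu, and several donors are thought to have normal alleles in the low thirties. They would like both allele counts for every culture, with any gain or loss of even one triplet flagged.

I could easily end up reporting caller errors as instability. Thirty-odd triplets fit in a read, but few reads will also reach far enough into both flanks, and Alu flanks anchor poorly. Short-read calls may conflict with long-read amplicons in a majority of the longer-allele cultures. Even matching homozygous calls could mean that both cultures lost the same allele in analysis.

So the genomes will supply SNP haplotypes, and all 45 cultures get amplicon sequencing. I need long-range PCR primed in unique DNA, a gel record, and around 3,000 repeat-crossing nanopore reads apiece, treating that as a working target. Then I can run TRGT with one repeat definition and review reads wherever bands, haplotypes and calls disagree. Stutter or preferential amplification could imitate a contraction.

Fibroblasts and clones must share a basecalling model, or a software difference might look like a reprogramming effect. More reads would not cure that bias. Since I do not know our setup's offset, I will have a subset sized by capillary electrophoresis before giving the core exact numbers.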